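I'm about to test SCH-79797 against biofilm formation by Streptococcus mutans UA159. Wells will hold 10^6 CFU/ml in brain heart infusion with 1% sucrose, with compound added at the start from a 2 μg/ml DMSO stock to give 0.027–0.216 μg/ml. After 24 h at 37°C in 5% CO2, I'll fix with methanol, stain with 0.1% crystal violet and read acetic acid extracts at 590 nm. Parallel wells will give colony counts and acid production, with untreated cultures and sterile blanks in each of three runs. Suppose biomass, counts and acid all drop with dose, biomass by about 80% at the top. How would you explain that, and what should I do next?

You couldn't credit that drop to SCH-79797, because DMSO could explain much or all of it. Make a stronger stock and add vehicle controls before running this.

Reaching 0.216 μg/ml from a 2 μg/ml stock puts 10.8% DMSO in the well, against about 1.35% at the lowest dose. Around 10% DMSO can substantially inhibit bacterial growth and biofilm formation, and here the solvent rises in step with the drug. Fewer cells would make less biofilm and less acid, so agreement among your three readouts doesn't separate the explanations. Neither do untreated cultures or sterile blanks.

First check that the stock really is 2 μg/ml, since 2 mg/ml would make the solvent negligible. If it is, prepare one at 200 μg/ml, which gives about 0.11% DMSO at the top dose, and bring every well, including a vehicle control, to that level. If the decline persists against that control, the compound is active. Counts falling alongside biomass would then point to growth inhibition or killing as the main reason for the reduced biofilm.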